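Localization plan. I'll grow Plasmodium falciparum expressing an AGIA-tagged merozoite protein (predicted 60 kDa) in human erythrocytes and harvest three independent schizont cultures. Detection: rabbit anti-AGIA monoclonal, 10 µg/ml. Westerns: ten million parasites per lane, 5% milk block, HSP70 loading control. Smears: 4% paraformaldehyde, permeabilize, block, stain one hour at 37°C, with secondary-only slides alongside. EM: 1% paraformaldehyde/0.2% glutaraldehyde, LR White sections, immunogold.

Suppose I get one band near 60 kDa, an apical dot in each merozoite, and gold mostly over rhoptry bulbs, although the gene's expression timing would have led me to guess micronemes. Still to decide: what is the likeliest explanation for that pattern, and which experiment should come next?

Let's put the sizes side by side. A rhoptry bulb is roughly 200–300 nm across, a microneme nearer 100 nm, and our optical resolution about 250 nm, so the apical dot fits either. Gold sits within roughly 20–30 nm of its epitope. That could blur a boundary, but it cannot move most of a micronemal signal onto the bulbs.

Could the antibody be recognizing a native protein? At 10 µg/ml we have about 70 nM IgG, probably enough to saturate accessible tag and perhaps to engage a weaker look-alike. Our secondary-only slides don't test that. But ten million schizonts supply very roughly tens of micrograms of protein, giving an abundant cross-reactant ample chance to appear, and we see one band at the predicted size. An impostor would have to either run near 60 kDa or react only after fixation, and also be apical and outshine the real tag. An erythrocyte protein would hardly give one dot per merozoite. With a high-affinity monoclonal against a defined foreign peptide, that combination is unlikely.

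Now we weigh the timing. Rhoptry and microneme genes peak only a few hours apart in a roughly 48-hour cycle, with overlapping windows, and synchronized cultures commonly span several hours themselves. Timing therefore gives us only a loose prediction of destination, much weaker than gold over a recognizable organelle.

Our likeliest explanation is that the tagged protein really resides in the rhoptry bulb. Next we colocalize it with the bulb marker RAP1, contrasting it with micronemal AMA1 or EBA175, by two-size immunogold or expansion microscopy. We include the untagged parental line under identical staining as the routine specificity control. We expect the parent to be blank and the tag to follow RAP1.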